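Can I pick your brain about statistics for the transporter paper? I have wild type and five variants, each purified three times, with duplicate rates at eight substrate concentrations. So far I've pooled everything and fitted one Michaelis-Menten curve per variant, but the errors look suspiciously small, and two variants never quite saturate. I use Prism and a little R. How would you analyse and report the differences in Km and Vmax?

Fit each purification separately, averaging the duplicates, so that n is three. Pooling treats all 48 points as independent, which shrinks your errors.

In Prism, compare log Km and log Vmax by one-way ANOVA with Dunnett's test against wild type, matching by batch if they were purified side by side. Report geometric means and fold changes with 95% confidence intervals, and plot all three values. A mixed model in R's nlme is worthwhile mainly if the data are unbalanced.

For the two unsaturated variants, extend the range to about five times Km if you can. Otherwise, report Vmax/Km from the initial slope and give Km only as a lower bound. Before interpreting Vmax differences, normalise to the protein actually incorporated, since reconstitution efficiency can vary between variants.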